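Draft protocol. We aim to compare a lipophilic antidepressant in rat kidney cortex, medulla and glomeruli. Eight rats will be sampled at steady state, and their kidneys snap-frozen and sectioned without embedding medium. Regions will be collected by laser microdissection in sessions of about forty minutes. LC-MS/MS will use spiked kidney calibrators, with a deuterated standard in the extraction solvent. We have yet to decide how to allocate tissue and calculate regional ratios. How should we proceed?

Comments. Ion suppression by embedding polymer is the usual fear, but you use none. What stands out instead is that dissimilar samples spend a long time being handled before quantitative control begins. A reference introduced afterwards can behave perfectly even when much of the analyte has decayed or stayed bound. Unless that missing fraction is the same everywhere, comparisons are skewed, and replication merely reproduces the skew.

Cortex and medulla might lose different fractions on the slide, or release the drug with different ease. Whichever recovers worse would look less exposed, and might wrongly be called spared. Such a gap can reach severalfold between rabbit lung and its lesions, though the evidence is narrow and the cause uncertain. In kidney, both its existence and its direction need testing.

Because spiked standards cannot expose tissue-specific under-measurement, even when it overturns a ranking, build the comparison around homogenates from the same rats.

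1. Section one kidney from each rat. Hand-dissect the other into cortex and medulla, and homogenize these separately.
2. Check drug stability in each matrix over a full session, and shorten sessions where possible.
3. Divide microdissected by homogenate concentration for each rat and region, and take each region's geometric mean and confidence interval.
4. Where the methods disagree, divide by these factors before forming ratios, and report which values were scaled.
5. Apply the cortical factor to glomeruli as a declared assumption, and test whether other plausible values alter your conclusion.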